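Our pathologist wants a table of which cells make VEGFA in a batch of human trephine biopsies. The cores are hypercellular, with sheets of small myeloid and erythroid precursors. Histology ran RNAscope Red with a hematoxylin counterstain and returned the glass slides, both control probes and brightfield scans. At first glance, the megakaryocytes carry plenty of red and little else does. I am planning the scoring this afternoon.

I need the glass as well as the scans. Megakaryocytes would dominate in brightfield even if many precursors also expressed VEGFA, because a few red dots are easily lost among tightly packed, hematoxylin-dark nuclei. Scoring the scans alone would probably give me false negatives. The precipitate is fluorescent as it stands, so no cell goes in the negative column until I have seen it through a Cy3 filter.

My plan is as follows.

1. I will photograph each field in brightfield for morphology, then in Cy3. Widefield is enough, though confocal could help where cells overlap.

2. I will expose for the weakest dots, add a short exposure if megakaryocytes saturate, and image the negative-probe slide identically. Hazy signal, or signal that also shows in green, may be autofluorescence from erythrocytes or trabeculae.

3. I will superimpose each pair, taking boundaries and identity from brightfield and counts from Cy3. Dots between two cells stay unassigned.

4. I will choose intensity, size and dot-count thresholds that exclude more than 99% of negative-control cells. Recording "not detected" requires both subthreshold fluorescence and a working positive control for that biopsy.

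5. I will also score those cells in brightfield. Dividing fluorescence-only positives by total fluorescence positives gives the missed fraction for each class. I will repeat this with slightly stricter and looser thresholds.

6. I will deliver matched panels with controls, and give signal strength and percent positive their own columns. Enzymatic amplification makes brightness only an approximate measure of RNA, and most precursor lineages need markers before I can name them.

Support for the masking effect is qualitative and comes from mouse marrow, and these scoring safeguards have not been validated. I cannot assume how large the loss is in human cores, so step 5 matters. Expression may really be restricted, but I can only say so after looking in fluorescence.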